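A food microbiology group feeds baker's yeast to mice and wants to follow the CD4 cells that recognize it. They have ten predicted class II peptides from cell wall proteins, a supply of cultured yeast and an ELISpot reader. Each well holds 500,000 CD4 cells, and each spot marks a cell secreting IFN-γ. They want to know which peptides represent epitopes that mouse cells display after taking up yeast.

Prime with peptides in adjuvant, and recall with killed whole yeast and with peptide in separate wells. The reason follows from how spots arise.

With N cells plated, expected spots are roughly B + N × f × p. Here B is background, f is the fraction specific for the epitope, and p is the chance that such a cell meets it and secretes.

Yeast priming probably divides the response among many epitopes, keeping f small. If f were one in 100,000, even p = 1 would add just five spots.

Peptide priming raises f. However, free peptide bypasses processing, so p can be high in those wells even for an epitope never displayed naturally. In yeast wells, p depends on presenting cells extracting the epitope. Peptide priming with yeast recall therefore provides both enough responders and a processing test.

For each antigen, calculate (antigen − medium) in primed mice minus (antigen − medium) in adjuvant-only mice. Require both differences to be positive.

Support comes from one bacterial species, so titrate the yeast and check any resulting tetramer in fed versus unfed mice.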